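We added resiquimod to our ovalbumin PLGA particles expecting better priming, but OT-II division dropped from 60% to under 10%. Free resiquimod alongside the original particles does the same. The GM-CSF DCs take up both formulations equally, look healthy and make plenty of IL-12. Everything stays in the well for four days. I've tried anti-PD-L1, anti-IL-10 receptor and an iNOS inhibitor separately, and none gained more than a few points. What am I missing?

My best bet is prostaglandin E2 acting alongside nitric oxide. In GM-CSF cultures, sustained TLR7 stimulation plus T cell IFN-gamma drives both, and each can arrest or kill T cells, so an iNOS inhibitor alone achieves little. The free drug result largely clears the formulation.

I'd first run four arms from setup: solvent, 40 µM L-NMMA, 10 µM indomethacin to block cyclooxygenase, and both inhibitors. Compare with the original particles in each arm, since that baseline can rise too. Expect substantial rescue only with both. Measure nitrite by Griess assay and prostaglandin E2 by ELISA on day 3 or 4, because neither is excluded until you know its inhibitor worked.

Also try pulsing the DCs with particles for four to six hours, washing well, and titrating them from 1:2 to 1:50 against 50,000 OT-II cells. Include original particles plus free drug, which washes out more cleanly. Rescue by washing or fewer DCs would support suppression.

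If rescue is incomplete, these are the possibilities in order:

- Some suppression may remain. Titrate the inhibitors against residual nitrite and prostaglandin E2, and separately try anti-IFN-gamma at 10 µg/ml. If the wells are yellow, replace half the medium on day 2, inhibitors included, in case nutrients are depleted.
- The T cells may be dying, which healthy DCs wouldn't reveal. Take absolute live counts on days 2, 3 and 4, including the small dead events in your viability analysis. Less resiquimod, IFN-gamma blockade or an earlier readout should help.
- Presentation may have fallen despite equal uptake, since maturation changes antigen processing. Give the original particles a few hours before resiquimod, and test whether adding the 323-339 peptide restores division, though this stronger stimulus can also partly overcome suppression.

The quickest discriminator is CD69 and CD25 at about 20 hours. Poor induction rescued by peptide points to presentation, while normal induction followed by little division points to suppression or death. You can also add 50% coculture supernatant to OT-II cells stimulated with anti-CD3/CD28, with a resiquimod-only control for direct drug effects. Nitric oxide won't transfer, so a negative result leaves it in play.

If nothing rescues it, move to Flt3L-derived or splenic DCs. I wouldn't drop the formulation yet, but don't choose it on rescued division alone, as strong suppression without inhibitors may signal weaker expansion in vivo. That link is uncertain, so compare both formulations in mice around day 11, since early expansion can look identical.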